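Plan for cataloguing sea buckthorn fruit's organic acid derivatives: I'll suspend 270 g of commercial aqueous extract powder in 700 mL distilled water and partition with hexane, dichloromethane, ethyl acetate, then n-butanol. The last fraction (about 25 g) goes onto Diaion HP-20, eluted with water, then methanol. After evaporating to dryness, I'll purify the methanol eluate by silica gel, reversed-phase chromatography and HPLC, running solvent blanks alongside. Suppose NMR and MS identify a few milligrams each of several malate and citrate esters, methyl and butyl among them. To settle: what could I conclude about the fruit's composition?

I'll follow the acids from the fruit, which is rich in malic acid and also contains citric acid. The manufacturer has already extracted and dried them, possibly with heat and carriers, so native esters could have been lost and new ones formed. My suspension will probably sit near pH 3. Hexane and dichloromethane will take little acid, while ethyl acetate will remove some, along with less polar esters that I'll then miss.

Next, n-butanol extracts a good share of the free acid. Could they react? Esterification is slow in the cool, wet funnel, but evaporation removes water and leaves the acids warm and concentrated in excess butanol, supplying their own catalysis. On HP-20, water washes out most free acid while butyl esters stay bound and emerge in methanol. Evaporating that eluate allows methylation of residual acids and some ester exchange, with a further opportunity on silica if I use methanol there.

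How much reaction would I need? Five milligrams is 0.02% of my 25 g fraction. If that fraction holds even a gram of free acid, roughly 0.5% conversion is enough, which is entirely plausible. The butyl esters are especially suspect, and the methyl esters could be either natural or made by me. My solvent blanks will be clean in both cases because they contain no fruit acids, and NMR and MS establish structure without revealing origin.

I could therefore conclude only that these esters are present in my processed fractions. The butyl esters are probably artefacts, and the methyl esters remain unproven as fruit constituents. Before cataloguing either, I'd extract fresh or freeze-dried fruit, and the powder separately, in cold aqueous acetonitrile and run LC-MS against my isolates. I'd also put malic and citric acids through the workup, or repeat it with deuterated alcohols. Only esters found in fruit that never met the corresponding alcohol would go on my list.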